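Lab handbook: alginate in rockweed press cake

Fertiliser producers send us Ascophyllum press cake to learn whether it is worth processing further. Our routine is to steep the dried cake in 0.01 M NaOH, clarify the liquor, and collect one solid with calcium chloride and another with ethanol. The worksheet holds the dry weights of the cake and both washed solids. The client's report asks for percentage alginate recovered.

1. Hydrolyse some of each solid, because calcium precipitates other material and can leave alginate for the ethanol to collect.
2. Include a known alginate, because hydrolysis destroys some uronic acid.
3. Quantify fucose and mannuronic and guluronic acids by anion-exchange chromatography, and label the solids accordingly. Fucose can exceed mannuronic acid after such weak alkali.
4. Report 100 × solid mass × 0.907 × summed recovery-corrected uronic acid fractions ÷ dry cake mass. Weight alone may be severalfold too high, and the evidence is too sparse for a standard correction.
5. Without sugar results, write "CaCl₂-precipitated solids, alginate content undetermined", so the client is not misled.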